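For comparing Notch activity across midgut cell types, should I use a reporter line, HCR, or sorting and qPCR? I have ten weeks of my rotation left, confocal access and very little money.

Use a reporter line, ideally E(spl)mβ-lacZ borrowed from another lab. It is cheap, gives a value for each cell and lets you identify the cell types in the same gut. It also detects the low Notch activity in stem cells, which the standard Su(H)GBE-lacZ (NRE-lacZ) leaves at background. Request the flies this week and stain the stock directly, since a cross plus ageing costs over two weeks.

Dissect mated females at 5 to 7 days old and fix in 4% formaldehyde for 45 to 60 minutes. Stain with DAPI, rabbit anti-β-gal and the inexpensive DSHB antibodies against Delta and Prospero, starting these two at 1:100. Both are mouse antibodies, but they can share a channel because Prospero is nuclear and Delta is on membranes and vesicles. Score small Delta-positive, Prospero-negative cells as stem cells, Prospero-positive cells as enteroendocrine and large polyploid cells as enterocytes. The remaining small cells are mostly enteroblasts, which should be brightest. Assign identities with the reporter channel hidden to avoid a circular comparison.

Image the same posterior region in about ten guts from each of three batches, with fixed settings that separate the dim stem cells from background. Add a lower, cross-calibrated exposure if enteroblasts saturate. Measure mean intensity within tight nuclear masks in Fiji, subtract the matching cell type's background from reporter-free guts, and average by cell type within each gut. Intensity may not scale linearly with activity, so treat ratios cautiously. Allow three weeks for flies and a pilot, four for replicates and three for analysis and repeats.

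HCR against E(spl)mβ is better if you need current activity, because reporter protein lingers and young enterocytes can inherit it. It is worth adding if someone can share hairpins and buffers, leaving only probes to buy. Sorting and qPCR suits measuring many genes in one marked population, but the marker lines, sorter fees and optimisation make it a poor fit for your rotation.

Delta is usually the fussiest stain, so test it first. Cross the reporter to esg-Gal4, UAS-GFP, tub-Gal80ts at the same time, so you can still identify progenitors if it disappoints. If you can borrow that driver already combined with Notch RNAi, cross it too, as knockdown should bring stem cells close to background. Raise both at 18°C and shift adults to 29°C for up to a week.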